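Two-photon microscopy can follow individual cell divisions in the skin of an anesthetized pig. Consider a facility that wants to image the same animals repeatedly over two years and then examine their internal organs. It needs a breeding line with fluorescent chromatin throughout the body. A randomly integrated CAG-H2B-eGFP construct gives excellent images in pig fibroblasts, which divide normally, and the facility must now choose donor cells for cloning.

Choose the expression level for the animal's lifetime. Pigs expressing H2B-eGFP strongly from CAG can be born normal, then develop tremor, ataxia and axonal degeneration at three to five months. Excess histone fusion is the probable, though unproven, cause. Expression from the beta-actin (ACTB) transcript gives about half the brightness, suffices for live imaging and supports healthy breeding animals.

1. Cut the ACTB 3′ untranslated region with Cas9, preserving the coding sequence, stop codon and polyadenylation signal.
2. Supply a circular donor carrying an encephalomyocarditis virus internal ribosome entry site (IRES) and porcine H2B-eGFP between homology arms of about 1 kb. Include no promoter, extra polyadenylation signal, drug marker or intact guide target.
3. Sort fluorescent fetal fibroblasts after about four days and grow single-cell colonies.
4. Verify both junctions and a wild-type allele with primers outside the arms.
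5. Clone from uniformly labeled heterozygous colonies, without favoring the brightest.

No safe expression threshold is known, so monitor gait in founders and offspring well beyond five months before expanding. Maintain heterozygotes, since homozygotes are untested.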